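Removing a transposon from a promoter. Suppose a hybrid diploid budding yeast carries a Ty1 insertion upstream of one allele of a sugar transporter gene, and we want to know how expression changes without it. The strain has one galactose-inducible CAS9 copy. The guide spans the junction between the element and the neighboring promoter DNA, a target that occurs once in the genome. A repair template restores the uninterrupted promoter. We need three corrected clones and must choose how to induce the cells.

Most people would spread the cells on galactose plates and wait about three days for colonies. For this experiment, that is a sound choice.

Long induction causes trouble when a guide recognizes sequence shared by Ty1 copies throughout the genome. In hybrid diploid budding yeast with one inducible CAS9 copy, days of such treatment leave roughly one cell in a thousand alive, and most of those have lost CAS9. They carry about as many alterations as cells induced for a few hours, which is why genome shuffling is best begun with a short pulse.

The present experiment also involves Ty1, but what matters is the number of sites that the guide recognizes and whether they survive repair. This junction occurs once, and removing the element destroys it. A corrected cell therefore has no target left, however long it continues to make Cas9.

Introduce the guide and template, and grow the cells on galactose for three days. Identify three corrected clones by the usual PCR across the promoter, and use them for the expression measurements.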